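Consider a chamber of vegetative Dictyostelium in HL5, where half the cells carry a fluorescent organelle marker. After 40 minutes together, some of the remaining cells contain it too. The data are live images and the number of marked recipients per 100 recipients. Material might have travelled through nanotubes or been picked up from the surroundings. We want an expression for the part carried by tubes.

Write the measured transfer as T = B + kn, where B is transfer by other routes, n is tube abundance, and k is transfer per unit of abundance. In this simple model, a drug that leaves B and k unchanged gives

T(vehicle) − T(drug) = k × [n(vehicle) − n(drug)].

The difference equals the tube contribution only when n(drug) is zero. Choosing the drug therefore matters most.

It is tempting to assume that losing F-actin guarantees zero. Yet Dictyostelium in 10 µM latrunculin B has about 25 times its normal tube abundance, with microtubules as a possible scaffold. The difference would then be about −24 times the quantity sought. Latrunculin A at 5 µM also fails the requirement, because tubes still form. Cytochalasin D at 50 µM should bring n below detection, even in the presence of latrunculin B.

That expectation has a narrow evidence base, and n is already near zero in vehicle, so it needs a demanding test.

1. Prepare chambers with vehicle, 10 µM latrunculin B, 50 µM cytochalasin D, and both, equalizing DMSO.
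2. Allow 20–60 minutes at 22 °C and retain the drugs throughout the measurement.
3. Acquire unfixed stacks with 0.2–0.5 µm spacing, sampling ten or more fields per chamber in three independent repeats.
4. Identify thin links lying partly or wholly above the floor by brightfield or fresh membrane stain. For N cells, compute n = 100 × tubes/N, along with 100 × connected cells/N.
5. Require high n with latrunculin alone and essentially zero in both cytochalasin chambers. Assuming independence, a zero count puts the 95% upper limit near 300/N, or 0.3 per 100 cells when N is 1,000.
6. Evaluate T(vehicle) − T(cytochalasin).

Finally, cytochalasin may lower B by hindering engulfment and migration. The expression thus measures cytochalasin-sensitive transfer, and attributing it to tubes requires seeing cargo traverse them.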